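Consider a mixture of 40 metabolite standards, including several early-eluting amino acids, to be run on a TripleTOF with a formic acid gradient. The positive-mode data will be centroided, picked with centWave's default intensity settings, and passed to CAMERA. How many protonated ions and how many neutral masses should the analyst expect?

Both counts depend on a fixed detection floor, and a floor penalises whichever class runs smallest. In mammary cultures, scoring only visible organoids similarly overlooks progenitors whose clones stay small.

The small class here comprises adducts and fragments, which often lack the three scans at intensity 100 that the prefilter requires. CAMERA cannot use a protonated ion without a partner. Expect nearly all the protonated ions, but perhaps only half the masses, although the exact share will vary.

Good peak detection thus conceals the loss of companions. Begin with `prefilter = c(0, 0)`, since lowering `snthresh` cannot restore traces already discarded. Group by retention time, and reduce the shape-correlation cutoff if true pairs separate. Judge each setting by whether the standards keep the companions seen in their raw spectra.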